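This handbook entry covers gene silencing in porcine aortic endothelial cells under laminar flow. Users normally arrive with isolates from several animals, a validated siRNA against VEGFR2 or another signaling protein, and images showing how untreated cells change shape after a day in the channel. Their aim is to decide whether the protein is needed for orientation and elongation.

1. **Plan for two basal media.** Running only your usual base can conceal a requirement. In human umbilical vein cells (HUVECs), VEGFR2 silencing weakens alignment and elongation in M199, with or without growth supplements, but leaves both intact in EBM-2 with 2% serum. The evidence is narrow, the cause is unknown, and the effect is not established in pig cells, so begin with a pilot.

2. **Grow all groups alike.** Start from the HUVEC conditions of 100,000 cells/cm² on fibronectin for 48 hours in EGM-2. Shared preparation keeps culture history out of the comparison.

3. **Vary only the base.** Give control and silenced cells from each animal either M199 or EBM-2, with 2% serum and antibiotics, four hours before flow. Apply the same shear, initially 15 dyn/cm², for 24 hours. Unmatched serum or shear would obscure the cause of any difference.

4. **Silence Tie-2 alongside your target.** HUVECs need it in both media, making it a sensible positive control to verify here. Look for cell loss in low-serum M199.

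5. **Measure shape and direction.** Fit ellipses to VE-cadherin borders, covering over 500 cells and at least five fields per channel. Record major axis divided by minor axis. Keep parallel and perpendicular fractions apart, since turning across the flow differs from failing to orient.

6. **Test the interaction of medium and silencing.** Use channel summaries, because neighboring cells are not independent replicates, and size later experiments from the estimated effects.

7. **Vary shear if sensitivity might shift.** Try 5, 15 and 30 dyn/cm². Extra Tie-2 activity can help HUVECs align at low shear yet hinder them at moderate shear.

8. **State the medium with your conclusion.** Do not substitute phosphorylation for this comparison, since flow phosphorylates HUVEC VEGFR2 even in EBM-2, where the shape response proceeds without it.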